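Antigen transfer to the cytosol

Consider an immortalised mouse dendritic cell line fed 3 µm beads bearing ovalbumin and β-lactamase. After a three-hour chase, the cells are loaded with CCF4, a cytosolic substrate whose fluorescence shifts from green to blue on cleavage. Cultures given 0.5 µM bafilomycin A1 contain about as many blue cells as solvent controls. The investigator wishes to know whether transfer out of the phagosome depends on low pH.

These data suggest at most that strong acidification is unnecessary. Pump inhibition can be incomplete, and a slightly acidic lumen may suffice for transfer. Evidence for this is limited and inconsistent across laboratories, so test your own line.

1. Follow acidification over all three hours with equivalent pHrodo-ovalbumin beads, including untreated cultures. Gate out external beads by antibody staining on ice, and read cells promptly, alive and cold.
2. Divide the rise from starting fluorescence under drug by the rise under solvent. A signal far below the control may still exceed its own baseline. This fraction is not a pH.
3. Repeat the transfer assay with an added ammonium chloride arm, maintaining the smallest dose that abolishes the rise. Verify that CCF4 detection is unaffected.
4. Titrate enzyme at constant total bead protein and compare single-bead cells, since halving cargo may barely change the blue percentage.

Transfer that persists under both agents, with neutralisation verified, makes acidification dispensable within assay sensitivity. Inhibition by the base alone leaves a mild pH requirement possible but unproven, because ammonium chloride also disturbs compartment volume and trafficking.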